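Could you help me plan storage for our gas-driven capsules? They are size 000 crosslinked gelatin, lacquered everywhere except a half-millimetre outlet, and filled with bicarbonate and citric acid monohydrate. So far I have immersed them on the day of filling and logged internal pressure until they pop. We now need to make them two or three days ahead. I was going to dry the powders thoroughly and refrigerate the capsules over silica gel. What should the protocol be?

Drying everything is the usual defence against early reaction, but it can cost you over half your burst pressure. Lacquer admits little water, so the water in the acid crystals helps make the gas. Meanwhile, the immersed outlet appears to soften, giving way when rising pressure meets its declining strength. Slow gas therefore means a late, weak burst. Granulating, coating the powders or switching to fumaric acid also makes gas too slowly.

For your purpose, control the air.

1. Combine 1.2 parts bicarbonate with one part undried monohydrate by mass, about 420 mg per capsule.
2. Do all mixing and filling at 15–19% relative humidity, for instance in a nitrogen-purged glove box, and close the seams there with UV-curing glue.
3. Close the capsules in foil pouches in that atmosphere and heat-seal them.
4. Keep them at room temperature and omit the silica gel. Cold and desiccant both make shells brittle.

They should burst about as strongly as fresh ones, though later. If that delay is unacceptable, keep the humidity control and make these changes.

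1. Vacuum-dry the acid for three nights at 55 °C.
2. Use a more water-permeable polyurethane in place of the lacquer next to the powder. This will not help without the next step.
3. Give the body and outlet three dips in enteric polymer, 7% in ethanol, choosing one that dissolves above pH 5.5. Expect roughly double to quadruple the unprotected pressure.
4. Allow 30 minutes in simulated gastric fluid, then move to intestinal fluid. Shells may split after about an hour in acid.

This advice rests on limited bench work, so log pressure curves for at least five fresh and five stored capsules, with assembly humidity, lag, slope and failure site. Clumps and wall holes point to early reaction, while a long lag with sound walls points to insufficient water. Judge absolute pressure against your requirement, and do not count on two weeks of storage.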